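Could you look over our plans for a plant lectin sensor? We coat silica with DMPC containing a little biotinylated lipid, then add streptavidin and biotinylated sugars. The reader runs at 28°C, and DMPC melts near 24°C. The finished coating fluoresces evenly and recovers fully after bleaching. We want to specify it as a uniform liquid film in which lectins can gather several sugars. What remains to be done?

First, map the coating by atomic force microscopy at 28°C, before streptavidin and an hour after adding it. Four degrees is little margin: protein binding may induce tiny gel domains, which leave fluorescence even and recovery complete because liquid surrounds them.

Next, compare bleaching half-times at equal spot size against an identically coated, fully fluid reference such as DOPC. Slower recovery may indicate obstacles, though different lipids also differ in viscosity, so trust the paired images most. The evidence concerns neutravidin on DMPC/DPPC, and your coating may behave differently.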